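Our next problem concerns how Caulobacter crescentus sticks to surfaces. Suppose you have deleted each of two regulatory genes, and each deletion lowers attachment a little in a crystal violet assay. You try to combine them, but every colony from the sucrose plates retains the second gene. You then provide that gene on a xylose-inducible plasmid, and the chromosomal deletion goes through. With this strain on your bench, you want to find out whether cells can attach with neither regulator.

Most of you would leave out the xylose. But promoters leak, and a trace of regulator could make your double mutant attach like a single mutant. The plasmid and antibiotic can also push attachment either way.

Now, who showed that these cells need the plasmid? Lopsided recombination or slightly slow growth could explain those sucrose plates equally well.

So freeze the strain and try curing it. Dilute several cultures a thousandfold daily in rich medium without antibiotic or xylose, plate each passage, and keep the first sensitive colonies. Check both deletions and plasmid loss by PCR.

Next, sequence the parent, the plasmid carrier and the cured clones. Why all three? A mutation picked up during construction passes to every clone, so their agreement cannot clear it. If you find one, restore the gene, confirm expression and see whether growth suffers. Also knock it out alone and measure attachment.

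Finally, compare attachment and growth with plasmid-free controls in plain medium. Experience with this approach is narrow, so test every new mutant. Deplete if it clings to a plasmid that controls lose, becomes very sick or requires a suppressor.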